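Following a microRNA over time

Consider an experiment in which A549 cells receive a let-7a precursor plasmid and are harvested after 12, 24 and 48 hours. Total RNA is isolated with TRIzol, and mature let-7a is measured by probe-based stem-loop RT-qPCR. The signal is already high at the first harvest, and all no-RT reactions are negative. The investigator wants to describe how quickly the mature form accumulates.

A curve drawn straight from these values could mistake plasmid delivery for microRNA production. DNA encoding the precursor accompanies the RNA and can be detected even with a probe. Because detection relies mainly on reverse transcription, negative no-RT reactions offer little assurance.

At each time point, split the RNA, digest one portion with DNase I, and mock-treat the other. Reverse transcribe both and subtract the reference Ct from the target Ct. The overestimate is approximately 2^(ΔCt treated − ΔCt mock), which equals one when DNA contributes nothing. Plot the treated values.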